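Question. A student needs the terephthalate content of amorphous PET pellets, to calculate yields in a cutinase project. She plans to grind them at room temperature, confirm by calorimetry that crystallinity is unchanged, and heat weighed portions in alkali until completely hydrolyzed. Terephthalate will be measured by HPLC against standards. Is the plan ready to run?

Model answer. The sample is worked mechanically and then checked only for crystals, which can leave other changes in chain packing unseen. Grinding PET can convert mobile amorphous material to a rigid amorphous form that enzymes attack less readily. An enzyme assay would then understate degradability, and detecting the change would require the height of the heat-capacity step at the glass transition.

To mislead, however, the change needs a measurement that depends on packing. This powder may well gain rigid material, but complete alkaline hydrolysis releases the terephthalate from mobile, rigid and crystalline regions alike. The total per gram is the same, so she should run the plan as written.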